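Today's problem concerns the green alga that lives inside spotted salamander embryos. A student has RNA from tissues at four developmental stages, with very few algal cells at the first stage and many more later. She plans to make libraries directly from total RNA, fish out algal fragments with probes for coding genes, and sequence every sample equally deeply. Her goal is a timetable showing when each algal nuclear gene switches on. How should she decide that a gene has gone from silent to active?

Before she can call a gene silent, she must have been able to see it. You might expect coding probes to leave ribosomal RNA behind. With a eukaryote they may not, even where bacterial capture works beautifully. From total RNA, she should expect only 20-30% of algal reads to be countable, and the worst yield where algae are rarest. A steady, weakly expressed gene could therefore seem to switch on just because the algae multiplied.

So she should select poly(A) RNA first and then capture, bringing the countable share to around half. For each stage, she divides the counts she wants by the algal-mapped fraction times the coding fraction, and adds a margin for duplicates.

Will her alga behave this way? Reports are few and they disagree, so she pilots the earliest stage. She maps against both organisms, keeps the multimappers, where repeated rRNA hides, and measures the algal, coding, multimapping and ribosomal shares to revise her depth.

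Finally, she subsamples each stage. Only when detection has flattened, and only for baited genes that don't overlap rRNA, should she start interpreting zeros.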